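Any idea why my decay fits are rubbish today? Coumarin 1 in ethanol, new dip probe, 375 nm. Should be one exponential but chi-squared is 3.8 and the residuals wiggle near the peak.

Most likely your instrument response function (IRF) doesn't match the new probe. Fiber length and modal dispersion change its delay and width, and a mismatch shows up as wiggles around the peak. Remeasure it through the dip probe in dilute colloidal silica, with the same laser and detector settings, swapping the emission filter for neutral density. Then refit by reconvolution with the time shift free, to allow for the different transit times of UV and blue light. You should get roughly 3 ns.

The next suspect is light from the probe itself, either reflected 375 nm or fluorescence from the fiber and epoxy. Rinse it well and record pure ethanol for the same time and at the same settings, which is the quickest way to separate this from an IRF problem. A sharp spike suggests laser leakage, so add a 400 nm longpass to a bandpass near 450 nm. A slower tail suggests fluorescence, which you can include in the fit as a measured background. If the blank grows with soaking, take the probe out and check that its adhesive tolerates ethanol.

Reflections from the vessel can do this too. If the residuals change when you move the probe, tilt it slightly and keep it a couple of centimeters from the bottom. Remove any mirror tip intended for absorbance measurements.

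Finally, the new probe may collect enough light to overload the detection. If you're photon counting, keep the count rate below about 1% of the laser repetition rate. Attenuate with a filter, since changing a diode laser's drive alters its pulse shape, and compare at equal peak counts, because fewer counts flatter chi-squared.

If it still won't fit, measure a fresh solution with absorbance below 0.1 in a cuvette or with the old probe. Meanwhile, a tail fit starting 1 to 2 ns after the peak should give a usable lifetime. Adding a second exponential would only hide the fault.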